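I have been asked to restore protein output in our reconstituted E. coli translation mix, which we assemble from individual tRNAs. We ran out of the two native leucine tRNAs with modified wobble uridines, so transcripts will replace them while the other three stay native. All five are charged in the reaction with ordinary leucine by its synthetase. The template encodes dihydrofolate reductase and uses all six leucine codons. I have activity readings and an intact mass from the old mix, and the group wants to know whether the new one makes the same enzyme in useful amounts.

My first question is whether mixing native tRNAs with transcripts matters here. It matters when synonymous codons are being divided among different amino acids. A native tRNA can then outcompete a weaker transcript at the transcript's own codon, despite a mismatch, and insert the wrong residue. For that job I would start with transcripts for every competitor and hyperaccurate ribosomes.

Here, however, all five tRNAs carry leucine. Whichever one wins a leucine codon, the chain receives the same residue, so there is no assignment to protect. Replacing the three remaining native tRNAs would take time and might reduce output.

I will go ahead with the mixture as planned. I will refold the two transcripts, confirm that the synthetase charges them, and translate the template under our normal conditions beside a reaction without template. Then I will compare activity and intact mass with the old records. If output is low, I will titrate the transcripts upward, since unmodified tRNAs can decode less efficiently. The expected mass and adequate activity will be enough to release the mix.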